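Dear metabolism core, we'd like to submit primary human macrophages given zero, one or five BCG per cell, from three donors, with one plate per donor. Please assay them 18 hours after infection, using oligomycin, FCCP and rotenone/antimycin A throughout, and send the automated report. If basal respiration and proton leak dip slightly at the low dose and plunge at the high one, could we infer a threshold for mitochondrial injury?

Thank you for the details. Our report corrects early measurements with a background collected after all the injections. If the injections increase that background more in some samples than others, the correction can change the shape of a dose response.

That is a real possibility here. At around five mycobacteria per cell, FCCP followed by rotenone/antimycin A can increase residual oxygen consumption, probably through an oxidative burst. It is less likely with light or no infection. Your top dose could thus be overcorrected, turning a gradual decline into an apparent threshold.

The residual rate can even overtake baseline, in which case the report would list negative basal respiration and leak. Both need a background from matched FCCP-free wells before you interpret the curve. Please seed twelve wells per dose on each plate, including the uninfected cells. We'll give six the full sequence and substitute vehicle for FCCP in six. For each donor and dose, we'll average the normalized post-inhibitor minima of the vehicle wells, then subtract that from the last baseline and the oligomycin minimum.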